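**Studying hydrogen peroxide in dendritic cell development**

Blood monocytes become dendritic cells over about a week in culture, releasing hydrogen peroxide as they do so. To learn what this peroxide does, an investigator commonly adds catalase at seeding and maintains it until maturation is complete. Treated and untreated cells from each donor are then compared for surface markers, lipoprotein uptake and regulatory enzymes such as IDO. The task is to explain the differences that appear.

Two predictions come naturally. Either peroxide drains outward and the interior becomes less oxidised, or cellular buffering holds the interior steady. Both assume constant production, which is unsafe over several days. A fall of about a third in medium peroxide can accompany a rise of half or more in the intracellular oxidant signal, apparently because the cells generate more. The direction must therefore be established experimentally.

First, assay the supernatant with Amplex UltraRed and peroxidase. This measurement shows whether scavenging worked, which cellular brightness cannot do.

Second, treat CellROX fluorescence in the same cultures as a separate outcome. Let F be an arm's stained median minus its own unstained median, and calculate F(catalase)/F(untreated) donor by donor. Collect early samples as well, because LDL uptake may change within a day.

Third, and most importantly, suppress intracellular oxidants and follow the phenotype. Six conditions are needed: cultures with and without catalase each receive vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Starting concentrations are 10 µM DPI and 20 nM MitoQ, titrated to reduce the signal while keeping cells viable. Reversal, such as recovery of depressed CD86, points to increased intracellular oxidants. Reproduction or exaggeration of the catalase phenotype points to oxidant loss.

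Fourth, interrupt the downstream process and measure oxidants again. LDL uptake can reinforce the signal, so blocking it may dim the cells, and antibodies to LRP1 or the LDL receptor may restore CD80/CD86. These antibodies need titration in both arms, as 10–15 µg/mL can reduce the markers in untreated cells.

Fifth, establish specificity with a second scavenger, such as glutathione peroxidase, whose effect may be milder. Inactivated catalase and an endotoxin assay help exclude artefacts of the preparation.

The evidence behind this pattern is narrow, and its compensatory explanation is unproven. CellROX responds to several oxidants and DPI also inhibits mitochondrial flavoproteins, leaving species and source unresolved. Brief exposures, permeable scavengers and other cell types each require their own measurements.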